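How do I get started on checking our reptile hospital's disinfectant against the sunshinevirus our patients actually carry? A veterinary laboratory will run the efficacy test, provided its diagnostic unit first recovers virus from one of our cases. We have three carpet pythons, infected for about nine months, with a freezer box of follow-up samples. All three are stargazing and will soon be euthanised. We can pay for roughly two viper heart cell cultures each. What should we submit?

In pythons infected for months, the site of the worst damage is a poor guide to where live virus can be recovered. Brain has the most consistent lesions yet tends to give nothing in culture, and lung also disappoints. Submitting those could leave you with no isolate and no disinfectant test.

Your best prospect is that freezer box, if it contains oral-cloacal swabs. Have them ranked by qPCR and submit the highest-load swab from each snake. Include the older ones, since loads are often lower beyond about seven months. If you have none, swab several times into buffered saline before euthanasia, as one final swab may catch a low point.

Don't let contamination put you off. The laboratory should vortex and clarify the fluid, pass it through a 0.45 µm filter and use antibacterial and antifungal medium. Spend each remaining culture on pooled, homogenised, clarified liver and kidney.

Ask for weekly passage, checks for syncytia and supernatant qPCR, with uninfected controls. Experience is limited and no load cutoff is established, so retain the runner-up swabs for another attempt.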